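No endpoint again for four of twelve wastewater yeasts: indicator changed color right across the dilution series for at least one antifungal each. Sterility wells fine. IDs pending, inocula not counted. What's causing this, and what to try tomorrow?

Most likely those four really are growing across the series, through either natural resistance or a heavy inoculum that turns partial inhibition into a full color change. Which drugs failed is your best clue.

1. Intrinsic resistance is common in wastewater yeasts. Rhodotorula resists fluconazole and echinocandins, Trichosporon and Cryptococcus resist echinocandins, and Candida krusei resists fluconazole. Suspect this if other drugs give clean endpoints, and prioritize the IDs. Salmon-colored colonies suggest Rhodotorula.
2. Too many cells or a late reading can erase endpoints, especially with trailing in azoles. Look for pink wells that are clearly less turbid than the growth control, and read those at 50% growth inhibition.
3. Bacteria or a second yeast may have come along with the isolate, which sterility wells won't reveal. Bacteria are especially likely if every drug failed, including amphotericin B. Restreak from single colonies if you find a mixture.
4. Degraded or precipitated drug is plausible only if that drug also looks weak against the other eight. If so, make fresh stock.

Today, check a wet mount or Gram stain from a top-dose well for each isolate, and streak all four on chromogenic and blood agar.

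Tomorrow, if they are pure, adjust to 0.5 McFarland and dilute to 500 to 2,500 cells/mL final in MOPS-buffered RPMI. Count with a hemocytometer, since cell size varies between species, and plate to confirm. Run duplicates with and without indicator, adding C. parapsilosis ATCC 22019 or C. krusei ATCC 6258 for QC. Read at 24 hours, extending only if the growth control is weak, and use 30°C for isolates that struggle at 35°C.

If growth stays full with a correct inoculum and passing QC, report the MIC as greater than the top concentration, which is a valid result. Until the IDs arrive, handle these in BSL-2 conditions, because C. auris does turn up in wastewater.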